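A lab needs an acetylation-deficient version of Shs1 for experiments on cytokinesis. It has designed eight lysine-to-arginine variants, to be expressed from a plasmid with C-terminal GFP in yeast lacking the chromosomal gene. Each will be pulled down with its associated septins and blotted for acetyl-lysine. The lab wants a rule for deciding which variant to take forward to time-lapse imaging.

Express every variant and the wild-type control untagged, and isolate them through Cdc11-GFP. The reason is that band intensity reflects protein amount multiplied by acetylation per molecule, and both a mutation and a terminal tag can lower the second factor. With GFP on Shs1, even the control starts out faint, so irrelevant mutations can look acetylation-deficient. Removing that tag and dividing the band's signal by Shs1 recovered isolates the mutation's effect. Choose the lowest reproducible ratio among variants that still assemble. Tag suppression is known only qualitatively, so check any imaging fusion against untagged Shs1.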